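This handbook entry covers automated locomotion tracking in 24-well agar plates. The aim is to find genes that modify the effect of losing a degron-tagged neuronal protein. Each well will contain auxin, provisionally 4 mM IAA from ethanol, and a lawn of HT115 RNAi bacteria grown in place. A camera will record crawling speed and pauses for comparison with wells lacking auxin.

1. Start with 1 mM K-NAA, the potassium salt of naphthaleneacetic acid, because food affects crawling. Near 4 mM, OP50 lawns grow less well with IAA or NAA from ethanol than with K-NAA from water.

2. Add 1 mL of aqueous 250 mM stock, stored at 4°C, to 250 mL of agar at about 50°C. This introduces no ethanol, so auxin-free wells serve as controls.

3. Seed auxin-free, ethanol-only, IAA and K-NAA wells identically and inspect them before loading worms. The lawn effect is established for OP50 at high doses, so HT115 needs its own check at your dose.

4. Track a pilot plate with both auxins, untagged animals and dose-matched solvent wells. Phenotypes can differ between auxins, and neither is always superior, so one alone could miss a movement defect.

5. If high-dose IAA is needed and lawns are unequal, first try dispensing the same amount of concentrated bacteria into every well. Otherwise, the tracker may score hunger as depletion.

6. Run the screen on 1 mM K-NAA unless the pilot shows inadequate depletion or a clearer IAA phenotype in equally fed wells.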